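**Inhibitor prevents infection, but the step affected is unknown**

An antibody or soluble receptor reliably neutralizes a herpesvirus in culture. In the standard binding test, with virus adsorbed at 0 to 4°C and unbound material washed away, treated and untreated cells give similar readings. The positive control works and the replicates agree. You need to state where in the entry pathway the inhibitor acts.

The usual first move is to declare a post-attachment block and test for rescue with polyethylene glycol. However, rescue cannot exclude an additional attachment defect, and chilled cells may reveal only initial tethering.

**Remedy:** Measure binding at 37°C as well.

1. Treat virus for two hours at 37°C with inhibitor, inactive protein or buffer. Use these mixtures for both binding temperatures and for infectivity.
2. Expose warm cells for 20 minutes, change to medium with matching treatment, and fix after another 100 minutes.
3. Count surface and internal particles together, omitting protease.
4. With capsid and envelope labeled differently, determine the share of capsids that have lost their envelope signal.

**Interpretation:** A lower total points to poor stable attachment despite the normal cold reading. A normal total with a smaller envelope-free share points to blocked penetration. If both drop, report both.

**Limits:** Evidence for this temperature discrepancy is thin, and its cause is unproven. Keep labeling identical between arms, and sample early times to check whether missing particles were degraded.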